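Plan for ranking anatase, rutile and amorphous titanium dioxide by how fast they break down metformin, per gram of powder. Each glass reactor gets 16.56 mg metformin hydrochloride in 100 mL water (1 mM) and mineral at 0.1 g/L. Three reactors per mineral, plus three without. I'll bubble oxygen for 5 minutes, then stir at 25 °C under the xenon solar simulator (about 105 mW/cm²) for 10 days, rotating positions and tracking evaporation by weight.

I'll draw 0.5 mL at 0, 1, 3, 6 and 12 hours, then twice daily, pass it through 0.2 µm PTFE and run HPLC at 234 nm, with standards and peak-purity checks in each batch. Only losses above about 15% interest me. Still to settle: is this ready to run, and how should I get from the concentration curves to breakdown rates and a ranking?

I'm treating loss from the filtrate as breakdown, which works for the usual crystalline photocatalysts when their surfaces hold little of the substrate. Could a porous amorphous powder break that assumption? Each reactor has 100 µmol of metformin and only 10 mg of mineral, so a 15% loss requires adsorption of 1.5 mmol/g. Even at a generous rough area of 300 m²/g, that is three molecules per square nanometre, about a packed monolayer. I can't see a very hydrophilic cation achieving that on nearly uncharged titania.

The customary first-order fit also assumes dilute substrate and steady conditions. At 1 mM, surface kinetics may be partly saturated, and over ten days oxygen, pH and products can change. These effects matter mostly for fitting the whole curve, so I can limit them by comparing early rates at the shared starting concentration.

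I'd run it as planned, sampling while stirring and correcting for evaporation without counting withdrawn samples as evaporated water. For each reactor, I'd fit concentration against time over roughly the first 20–30% of loss, subtract the mineral-free slope, and divide by 0.1 g/L to obtain µmol per gram per hour. I'd rank the mean rates, quote first-order constants only where log plots are straight, and leave minerals that never exceed 15% loss unranked below the threshold.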